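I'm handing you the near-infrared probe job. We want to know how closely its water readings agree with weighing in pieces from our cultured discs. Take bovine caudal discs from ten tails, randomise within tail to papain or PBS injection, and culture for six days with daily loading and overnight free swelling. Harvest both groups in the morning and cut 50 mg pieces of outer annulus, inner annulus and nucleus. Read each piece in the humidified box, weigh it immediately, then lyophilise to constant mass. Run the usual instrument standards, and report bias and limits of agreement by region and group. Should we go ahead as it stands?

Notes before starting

The comparison I need to protect is between two measurements of one piece, so I should start with whether its water can change between them. A 50 mg piece holds roughly 35 to 40 mg of water and will dry noticeably if left on the bench. Here it is read in humid air and weighed at once. Even losing half a milligram in transfer would move the water fraction by only about a quarter of a percentage point, which is too little to worry me.

Papain does more than alter hydration. It cleaves proteoglycan, lets fragments escape and probably changes how the tissue scatters light, so the probe could read digested nucleus differently from intact nucleus at equal water content. But that is disagreement we want to discover, and reporting by region and group will expose it. Solids lost during culture are gone before either measurement, while anything cleaved after cutting stays in the piece and counts towards dry mass.

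Overnight free swelling means the morning discs will be wetter than they were after loading, and the two groups may swell unequally. That would matter if I were estimating hydration under load or the size of the papain effect. For agreement, both methods meet the same swollen tissue, and sampling from outer annulus to nucleus should still provide a useful range of values.

Then there is the volume each method sees. The balance takes the whole piece, whereas the light may favour its surface. These pieces are only three or four millimetres across, cut from single regions and kept humid, so I see little reason for a steep internal gradient. Drying to constant mass leaves at most a small amount of tightly bound water, again minor against the total.

I'm confident the design answers the question asked, with the moderate precision that ten tails allow for limits of agreement. I'll go ahead as written and start arranging collection of the tails.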